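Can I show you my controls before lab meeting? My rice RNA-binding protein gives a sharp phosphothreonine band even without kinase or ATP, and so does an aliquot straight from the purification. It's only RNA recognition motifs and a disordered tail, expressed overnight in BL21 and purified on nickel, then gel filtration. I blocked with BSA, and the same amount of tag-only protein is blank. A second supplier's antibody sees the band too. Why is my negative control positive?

My best bet is that your protein was phosphorylated in BL21. E. coli has its own kinases, which can modify a protein with no kinase domain, though how often is unclear. The alternative is antibody binding to unphosphorylated protein, especially a heavily loaded band. Two suppliers may sell the same clone, and the tag control only clears the tag.

Treat an aliquot with lambda phosphatase and 1 mM MnCl₂ for 30 to 60 minutes at 30 °C. Blot it beside a mock-treated aliquot and a known threonine-phosphorylated protein treated likewise, with one extra strip getting secondary antibody only.

1. If your band fades with no loss of protein, the phosphate is real. Dephosphorylate the prep, repurify and reblot it, and try a three-hour induction next time.

2. If it survives while the positive control fades, it could still be real, because some sites resist phosphatase. To reduce nonspecific binding, try 25 to 100 ng per lane, more dilute antibody and washes with 0.5 M NaCl. If the secondary-only strip lights up, change the secondary.

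The tiebreaker is phosphopeptide mapping of the untreated prep, searching serine, threonine and tyrosine. Intact mass also helps, with each phosphate adding 80 Da, although it can miss low occupancy.

If the background persists, switch to gamma-labelled radioactive ATP or ATPγS with alkylation and a thiophosphate ester antibody, which report only newly added label. If you keep the phosphothreonine blot, use one prep throughout, normalise unsaturated signals to substrate and subtract the no-kinase value. Accept only a reproducible increase that needs ATP and active kinase.

For lab meeting, show it as a signal present before the assay, possibly bacterial phosphorylation, with phosphatase and mass spec tests pending.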